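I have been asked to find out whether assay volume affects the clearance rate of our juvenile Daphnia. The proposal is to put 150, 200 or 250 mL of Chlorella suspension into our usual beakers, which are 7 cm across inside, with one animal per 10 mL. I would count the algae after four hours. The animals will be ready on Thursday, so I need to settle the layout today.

What else changes as I pour in more? The water depths become 3.9, 5.2 and 6.5 cm, so depth divided by diameter climbs from 0.56 to 0.93. Daphnia tend to rest more, swim more slowly and clear less as that ratio rises. I could easily blame volume for an effect of shape, and neither good oxygen readings nor grazer-free controls would warn me. Widening at a fixed depth is no escape, since that generally raises clearance.

I will hold the ratio r at 0.5 and choose diameters from D = (4V/(πr))^(1/3), with V in millilitres. That gives 7.3, 8.0 and 8.6 cm, each filled to a depth of half its diameter. This scaling is reasoned but untested, and absolute depth still varies, so I will repeat the series at r = 0.8 and test for an interaction between volume and ratio.

Each geometry gets six grazed vessels and six controls, with matching animal size, food and mixing. Clearance is V × ln(Cc/Cg)/(Nt), using final control and grazed densities, animal number and duration.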